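Dear student,

What does a score of zero mean? A rat recovering from spinal injury may drop from a rotating rod because it cannot hold on, or because it doesn't try. The test demands willingness as well as strength, so treating every drop as inability makes recovery look worse than it is.

Fly geneticists face a similar ambiguity. A recombination reporter placed within a native gene can stay unlit in particular neurons. Those cells may be shutting down the whole region, in which case recombination could have occurred unseen.

Both measurements ask for two things and are easily read as measuring one. That brings me to your proposal.

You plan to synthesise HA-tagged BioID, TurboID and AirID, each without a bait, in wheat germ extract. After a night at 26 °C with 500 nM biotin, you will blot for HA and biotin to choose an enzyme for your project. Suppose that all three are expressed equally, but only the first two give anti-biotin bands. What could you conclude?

You could say that those two work, and nothing about AirID's activity. Catalysis is the rat's strength or the fly's recombination. Being a suitable target is the willingness, or the reporter's freedom to glow. You risk discarding a useful enzyme for lacking a property you don't need.

Active unfused AirID gives precisely that blank, for reasons still unresolved, although its fusions can become labelled. Retrying, as one would with a rat, won't help. Instead, mix AirID–p53 with its partner MDM2 for one hour at 26 °C, add 500 nM biotin, and incubate for three hours. Include unfused AirID and a non-interacting protein as controls, and judge success by the MDM2 band.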